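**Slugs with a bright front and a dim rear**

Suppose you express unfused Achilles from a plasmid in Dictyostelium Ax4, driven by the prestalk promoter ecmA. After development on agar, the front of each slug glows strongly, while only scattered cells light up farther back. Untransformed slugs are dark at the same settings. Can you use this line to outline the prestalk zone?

This pattern arises when a promoter is active mainly in prestalk cells, which gather at the front, with similar cells scattered behind. Dark slug cells can mislead when an Ax4 plasmid encodes mNeonGreen alone or after a partner, since that tag can fade during development. Labs differ in seeing this, so those constructs need checking in growing cells and slugs. Your reporter, however, is Achilles, which stays bright at the slug stage. Read the image as ordinary ecmA expression, and outline the prestalk zone as planned.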